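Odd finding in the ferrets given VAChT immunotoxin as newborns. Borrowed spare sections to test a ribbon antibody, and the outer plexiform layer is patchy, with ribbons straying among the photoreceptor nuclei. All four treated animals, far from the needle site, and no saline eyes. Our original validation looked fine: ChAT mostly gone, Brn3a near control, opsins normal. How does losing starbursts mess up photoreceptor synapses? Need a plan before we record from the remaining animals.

Starburst loss probably isn't the cause. I'd suspect the toxin also hit horizontal cells, whose loss makes photoreceptor terminals retract into the nuclear layer. In neonatal ferrets, a VAChT immunotoxin can deplete them as severely as starbursts, and your validation would have missed that. The mechanism is uncertain: newborn horizontal cells might transiently express VAChT, or the toxicity may be nonspecific. An indirect effect of cholinergic loss is a distant third.

Stain spare treated and saline sections for calretinin with the ribbon marker, adding PKCα for rod bipolar sprouting, and count photoreceptor rows. In ferret, calretinin labels both horizontal cell types, while calbindin labels the A-type. Count them separately from other labeled cells, at the outer edge of the inner nuclear layer and at matched eccentricities. Confirm any loss with calbindin, since reduced expression can mimic death. Use a flat mount too if you have one. Horizontal cell gaps beneath the stray ribbons would be strong evidence. If their numbers and processes are normal, look for direct photoreceptor or bipolar injury.

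Hold the recordings for the few days this takes, if age permits. Then add an ERG, looking for a reduced b-wave relative to the a-wave, test ganglion cell surrounds, and fix every recorded retina. These animals remain useful, but their deficits can't be assigned to starbursts alone.

Before another litter, stain untreated newborn retina for VAChT and calretinin, and pilot lower doses alongside a nontargeted conjugate. Damage from that control indicates nonspecific toxicity. Transient expression instead calls for later injection, with horizontal cells counted again, or, if that misses your developmental window, pharmacological disruption of cholinergic signaling.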